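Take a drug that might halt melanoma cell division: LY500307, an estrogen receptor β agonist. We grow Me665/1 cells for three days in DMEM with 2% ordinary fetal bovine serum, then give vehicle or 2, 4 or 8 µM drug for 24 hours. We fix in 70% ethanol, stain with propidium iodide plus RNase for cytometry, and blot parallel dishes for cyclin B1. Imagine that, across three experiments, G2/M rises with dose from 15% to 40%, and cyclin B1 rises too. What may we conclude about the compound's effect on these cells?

We may conclude that LY500307 causes dose-dependent accumulation in G2/M, consistent with arrest or delay there. The 4N fraction nearly triples, and cyclin B1, which builds through G2 and is destroyed as cells leave mitosis, rises with it.

Could serum estrogens be contributing? At 2% serum we expect roughly picomolar estradiol, about a millionfold below the drug, and vehicle dishes receive the same hormones. That small, constant background cannot explain a response that climbs with dose, and it evidently has not masked it.

Our readouts do not separate G2 from mitosis or establish that the receptor mediates the effect, but they agree that the compound holds these cells up after DNA replication and before division.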